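Anyone imaging calcium would assume that a few minutes in saline are harmless. Yet I read that removing serum quickly lifts the ATP responses of immortalized APOE3 astrocytes to the level of APOE4 cells, probably through loss of lipoproteins. A real difference between genotypes is hidden within minutes.

Human pancreatic slices seem closest to the donor on the day of cutting. But they answer glucose with less insulin than slices rested for a day, probably because cutting stresses them. In both cases, getting the cells ready changes what they do.

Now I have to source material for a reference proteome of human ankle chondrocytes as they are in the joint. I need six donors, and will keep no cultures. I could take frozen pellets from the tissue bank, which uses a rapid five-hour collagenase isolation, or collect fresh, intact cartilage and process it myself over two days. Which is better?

The bank's cells also pass through an upheaval while able to respond. Digestion stands where the saline wash and the blade stood, and the astrocytes warn me against thinking five hours short. I'd risk listing induced stress proteins as normal. Neither of those fields' cures will serve, since neither serum nor rest puts a chondrocyte back in its joint.

Intact cartilage is better because it lets me stop the cells before releasing them. I'll fix about 1.5 g of fragments straight away in 0.1% paraformaldehyde for 2 hours at 4°C. After a PBS wash, they'll get 0.1% pronase for an hour and 0.1% type I collagenase overnight, both at 37°C. Such light fixation still lets the cells out, with about 7,000 proteins quantifiable.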